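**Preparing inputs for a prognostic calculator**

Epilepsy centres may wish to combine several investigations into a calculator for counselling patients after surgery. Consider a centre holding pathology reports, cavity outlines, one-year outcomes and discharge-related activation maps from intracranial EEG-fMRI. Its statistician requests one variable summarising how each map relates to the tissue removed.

The coding of this variable determines who receives bad news. A binary entry for peak removal gives every spared peak the same penalty. Yet patients often fare well after losing a secondary cluster, possibly because signal dropout beside the electrodes disguised its importance. Binary coding overstates their risk and understates the risk when all clusters remain.

Admit only positive maps (z > 3.1, cluster P < 0.01) whose two leading cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Then assign four unmerged levels.

| Finding | Interpretation |
|---|---|
| The main peak was resected. | Success is possible but not assured. |
| The peak was spared within 2 cm, and its cluster overlaps the cavity. | The map is indeterminate. |
| The main cluster was wholly spared, but another was resected. | The map is indeterminate. |
| No significant cluster was resected. | A poor outcome is suggested. |

At the middle levels, counselling should rest on other findings. Because this scheme has little validation and experience differs among laboratories, check each level against local outcomes before using the calculator.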